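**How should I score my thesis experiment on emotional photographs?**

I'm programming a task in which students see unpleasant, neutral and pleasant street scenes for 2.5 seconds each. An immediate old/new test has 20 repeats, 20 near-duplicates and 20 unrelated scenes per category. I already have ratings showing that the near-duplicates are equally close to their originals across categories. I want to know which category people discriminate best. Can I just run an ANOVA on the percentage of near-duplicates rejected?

**Best answer**

Percentage rejected is the usual score, but it rewards two different experiences. One student thinks, "I saw that street, but the car has moved." Another never recalls the street at all. Both press "new." Your similarity ratings won't tell them apart, and neither would an old/new confidence scale.

The change that matters most is adding a "similar" key and scoring it separately. Scores built on "new" can put neutral scenes first while scores built on "similar" put them last.

1. Give everyone the same definitions. "Old" is an identical picture, "similar" resembles one they studied, and "new" is completely new. Results depend on how they understand the middle option.
2. Keep your unrelated scenes (foils) in all three categories, so each has its own baseline.
3. For each student and category, take **P(similar | lure) − P(similar | foil)**, where lures are your near-duplicates. Run your repeated-measures ANOVA on that.
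4. Give recognition its own score, P(old | repeat) − P(old | foil).
5. Include P(new | lure) − P(new | repeat) so readers can compare with older work, without calling it success. Expect roughly 10–20% with three keys, against 40–70% with two.
6. Tabulate all responses. Where lures get fewer "similar" answers, a surplus of "old" points to confusion and a surplus of "new" points to failed retrieval. If repeats often get "similar," students may be using it for "unsure."
7. Have independent raters judge valence and arousal for every image, including foils. Within each valence, compare high- and low-arousal halves matched on valence ratings. Unpleasant pictures are often more arousing, which could explain an apparent valence effect.

Don't assume emotion will win. The support comes from young adults tested immediately, and the advantage may be absent at exposures of a second or less. Direct evidence comparing the formats is also lacking, though you could check by randomly assigning students to two or three keys.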